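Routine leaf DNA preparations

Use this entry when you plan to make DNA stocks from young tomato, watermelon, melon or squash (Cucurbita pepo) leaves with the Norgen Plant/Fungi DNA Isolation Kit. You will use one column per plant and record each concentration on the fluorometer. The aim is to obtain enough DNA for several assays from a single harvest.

1. Check your material and kit, because the best temperature varies. Grasses and Qiagen DNeasy preparations start at 65°C. Anything else outside this entry needs a split-sample comparison before switching.
2. Grind the leaves frozen to protect the DNA.
3. Lyse for 10 minutes at about 25°C. Compared with the standard 65°C, this roughly triples squash yield and raises the other three by about half.
4. Finish the protocol normally, since the gain requires no other adjustment. Leave lysis unheated for all four crops.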